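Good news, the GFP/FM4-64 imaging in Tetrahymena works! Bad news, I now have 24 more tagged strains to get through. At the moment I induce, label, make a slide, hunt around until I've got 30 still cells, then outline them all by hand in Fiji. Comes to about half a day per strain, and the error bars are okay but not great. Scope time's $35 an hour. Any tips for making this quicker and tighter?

I'd stop hunting and outlining first. Concentrate the cells five- to tenfold (about 600 g for a minute), mount a few microliters thinly in polyethylene oxide or under a 2% low-melt agarose pad, and collect a preset grid of fields with simultaneous or line-sequential scanning. Use each slide for only about ten minutes to limit stress and dye progression. As slides age, especially in polyethylene oxide, more cells develop apparent multivesicular phagosomes that collect FM4-64 and could skew overlap.

Then let Cellpose, or a Fiji macro thresholding cytoplasmic GFP, draw the outlines. Validate it against your hand-drawn set. By a fixed rule, reject blurred cells and any with more than a few of those bodies, judging from the dye channel alone, and log rejections per strain in case one has a real phenotype.

For tighter error bars, try 15 cells on each of three days, treating each day as a replicate. Day-to-day variation often dominates, which you can check in your existing data. Keep culture density and chase time constant, and include your working strain every session.

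Stagger induction and labeling 20 minutes apart and run six strains plus the control per session. One pass through all 24 would take about ten scope hours, or $350, and you can reserve full replication for the interesting ones.

If motion still limits you, try the fixable FM4-64FX with 2 to 4% paraformaldehyde and no detergent, after confirming that it matches your live results. Either way, check each strain for GFP on a cheap widefield scope before paying for confocal time.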